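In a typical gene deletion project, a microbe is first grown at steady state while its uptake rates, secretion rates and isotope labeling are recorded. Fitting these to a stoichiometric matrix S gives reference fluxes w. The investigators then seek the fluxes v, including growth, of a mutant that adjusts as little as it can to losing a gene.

The usual objectives, Σ|vᵢ − wᵢ| and Σ(vᵢ − wᵢ)², weight reactions arbitrarily, so equivalent models can disagree about lethality. Mass balances contain only products Sₘᵢvᵢ, so coefficients multiplied by θ fit the same observations with flux vᵢ/θ. The corresponding penalty is divided by θ or θ².

Since (θSₘᵢ)(vᵢ/θ) = Sₘᵢvᵢ, build the distance from those products. Make all fluxes nonnegative by separating reversible directions, and define intracellular turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0, the bounds and the deletion. The factor θ has vanished.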